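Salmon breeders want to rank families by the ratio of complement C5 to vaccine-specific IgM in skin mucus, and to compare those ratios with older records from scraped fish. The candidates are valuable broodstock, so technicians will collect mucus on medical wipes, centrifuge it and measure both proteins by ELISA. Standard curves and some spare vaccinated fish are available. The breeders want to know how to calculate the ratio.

Each reading equals the mucus concentration multiplied by a recovery fraction that depends on both the protein and the absorbent. Therefore:

Measured ratio = true ratio × (C5 recovery / IgM recovery).

Using one wipe for both proteins cancels the losses only if those fractions match. In salmon mucus, wipes tend to retain C5 while releasing specific IgM, which lowers the ratio. Gauze does the reverse, and cotton retains both. Constant losses could preserve family rankings, but would distort comparison with the scraped records.

A sample that meets no absorbent supplies the missing reference. Scrape about twenty spare fish and load matched 300 µL aliquots into 0.45 µm filters, one per material and one empty. Spin at 13,000 × g for ten minutes at 4°C, then assay matched filtrates together. Because they began identical, recovery = absorbent concentration / control concentration.

Choose for each protein a material whose recovery stays near one in weak and strong samples. Collect those materials separately at fixed body sites, then form the ratio. The evidence is too limited to supply a general correction factor.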